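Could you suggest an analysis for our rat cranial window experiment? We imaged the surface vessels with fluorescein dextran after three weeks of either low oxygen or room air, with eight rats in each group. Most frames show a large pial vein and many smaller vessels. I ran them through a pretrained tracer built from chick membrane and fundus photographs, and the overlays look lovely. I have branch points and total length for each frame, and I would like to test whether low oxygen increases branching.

Before running that test, look closely at how the large pial veins were traced. On unfamiliar fluorescence images, this kind of model can fill one thick vessel with a web of small ones. The false links are short, so they add many junctions and little length. Counts can be around ten times too high under an attractive overlay. If low oxygen widens your vessels, you could mistake that for sprouting.

I would proceed as follows.

1. Write down which vessels qualify, including whether capillaries do, and compare hand and software counts on that basis.
2. From both groups, select regions containing the largest veins, along with some fine vessels for contrast.
3. Have one person trace these regions and mark the forks with the overlay hidden. Different people draw the inclusion line differently.
4. Reveal the overlay and follow each large vein at high zoom. This is the step that matters most. There should be a single centerline, and any loops, rungs or parallel tracks within the lumen are false.
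5. Confirm that each real fork has just one marker. Then look for traced artifacts and, lastly, missed branches. Keep four separate error totals.
6. Divide the automated value by the manual value in each region, for branches and for length. For each measure, also plot manual minus automated against the mean of the two. A falling trend means the surplus grows with the count, so a fixed subtraction will fail.

If false junctions are rare and the ratio holds steady across groups, a relative comparison is defensible. If they are frequent or uneven, trace by hand at roughly twelve minutes a frame, retrain, or use length once it passes your check.

The evidence for this failure is thin and comes from skinfold chambers. Your windows may behave differently, so let your own regions decide, and do not simply divide by ten.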